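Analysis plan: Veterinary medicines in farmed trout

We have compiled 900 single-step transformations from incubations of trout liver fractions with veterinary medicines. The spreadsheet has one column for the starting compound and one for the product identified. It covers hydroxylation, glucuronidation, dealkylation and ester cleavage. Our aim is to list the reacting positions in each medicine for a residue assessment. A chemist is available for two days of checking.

We will pair atoms by maximum common substructure (MCS), because the mapper strongly affects labels when co-reactants are missing. RXNMapper can be expected to lose roughly 20 percentage points of exact agreement, probably because it fills added groups with atoms taken from elsewhere in the medicine. LocalMapper performs much like MCS and will be our alternative.

After standardising charges and tautomers, we will compare heavy-atom counts and test whether one structure contains the other. Additions will be labelled at the atom gaining a neighbour. Removals will be labelled at the departing carbon, or at the retained neighbour of a departing heteroatom. Ester hydrolysis will be labelled at the carbonyl carbon. Remaining cases will go to the chemist. We will add symmetry-equivalent atoms and log each rule used.

Support for the mapper ranking is limited, so the chemist will independently label 140 random records, enough to estimate an accuracy near 90% within five points. For each mapper, we will report exact, partial and neighbour-only matches separately, since pooling them rewards extra, false sites.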